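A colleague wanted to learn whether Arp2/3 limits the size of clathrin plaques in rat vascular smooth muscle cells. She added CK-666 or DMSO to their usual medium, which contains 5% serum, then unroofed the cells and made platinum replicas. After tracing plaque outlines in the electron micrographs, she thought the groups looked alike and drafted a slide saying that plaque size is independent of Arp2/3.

That slide could mistake incomplete inhibition for independence, because much branched actin survives CK-666 in 2–10% serum. She should reopen the images and score the fraction of plaques contacting branched networks. If these remain common, the result is inconclusive. For the repeat, she should hold cells in 0.1% serum for about 18 hours, followed by 4 hours with 200 µM drug, also in 0.1%. The DMSO group needs identical starvation, which itself enlarges plaques. Since this regimen has only qualitative support, she should confirm that most treated plaques lack branches while controls retain them.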